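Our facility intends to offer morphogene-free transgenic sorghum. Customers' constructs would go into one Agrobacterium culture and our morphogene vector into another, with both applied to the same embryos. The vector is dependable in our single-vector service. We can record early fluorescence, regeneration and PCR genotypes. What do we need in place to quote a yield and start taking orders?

You need a yield measured with the vector in its new role as a helper. A dependable single vector can give no trait plants when the trait arrives separately. This is known for Axig1:Wus2 in RTx430, on limited evidence and without a settled cause. The helper pGL190, in which PLTP drives Wus2 and Bbm, does produce morphogene-free plants.

Either start with pGL190 or compare it with yours on a single divided embryo batch. Use the same trait culture at nine parts to one of helper, and run each culture separately as a control.

Carry the comparison through to plants, because early fluorescence establishes only delivery. Screen for trait, marker and Bbm, and reject escapes and carriers. Resolve plants from a shared embryo by adaptor-ligation PCR against a wild-type control. Quote independent, morphogene-free events per 100 embryos from your own batches, and recheck for new genotypes or traits.

Should both helpers fail, investigate delivery, selection, embryos and trait first. Otherwise, open the service with yours if it equals pGL190, and with pGL190 if it does not.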